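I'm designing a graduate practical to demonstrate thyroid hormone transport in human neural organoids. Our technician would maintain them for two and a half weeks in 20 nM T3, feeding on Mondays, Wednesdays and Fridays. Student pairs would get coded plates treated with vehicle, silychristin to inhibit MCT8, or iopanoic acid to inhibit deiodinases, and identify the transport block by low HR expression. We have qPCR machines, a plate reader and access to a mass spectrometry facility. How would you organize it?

Organoids remove T3 from their medium, and either of your inhibitors slows that removal. Build the class around this, since the low-HR plate you want students to find will not be there. After two and a half weeks, both compounds raise T3-responsive transcripts above vehicle. If controls run short of hormone between feeds, that could account for the rise with silychristin, but the exercise works whatever the reason.

1. Use a single cell line, with eight similarly sized organoids in 4 mL per well and replicate wells for each code. Carry wells of medium without organoids through the same handling.
2. Have the technician start vehicle, 100 µM silychristin or 30 µM iopanoic acid 24 hours early, then supply it with 20 nM T3 at every feed.
3. Make the last Friday feed a complete change, and collect medium on Monday, 72 hours later. Split each sample between the class and the facility.
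4. Check viability in some organoids from each well and extract RNA from the others. Students should see that a dying culture would spare T3 too.
5. In the first session, run a T3 ELISA. Students divide each culture's concentration by that of the organoid-free wells and subtract the result from one. Vehicle cultures should lose roughly 80%, and both treated sets less, which identifies the control plate.
6. Ask the facility to quantify 3,3′-T2 and 3′-T1 by LC-MS/MS. In the second session, students express T2 as a percentage of the two combined. It sits around 40% for vehicle and silychristin and exceeds 90% for iopanoic acid, which separates the remaining plates.
7. Run HR qPCR last, after students have written down their predictions, and discuss how expression alone would have misled them.

In the marking scheme, award the transport identification to the healthy plate with reduced T3 loss and a T2 percentage like the control's.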